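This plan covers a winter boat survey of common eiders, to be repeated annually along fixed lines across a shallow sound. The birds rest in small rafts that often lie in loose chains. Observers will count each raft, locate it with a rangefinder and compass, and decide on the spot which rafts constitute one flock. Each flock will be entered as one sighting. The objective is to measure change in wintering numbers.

The estimator will be chosen from the total birds and rafts recorded at each distance. Flock counts alone are inadequate when observers set the flock boundaries. In aerial surveys of juvenile bluefin tuna, sightings become sparser and bigger away from the track while totals remain about constant, presumably because close clusters get subdivided and remote ones combined. Were grouping alone to produce such a slope for eiders, a detection correction would compensate for birds already tallied. A false probability of 0.8 would raise the estimate by a quarter.

1. We will calculate each raft's perpendicular distance from its own range and bearing, and allocate it to one of several bands of equal width.

2. Before any curve is fitted, we will plot total birds, total rafts, flocks and rafts per flock by band. Intervals will come from resampling entire lines with replacement.

3. We will specify beforehand how large a decline would matter, and find the distance w over which the intervals for both totals exclude it. Wide intervals will not qualify as evidence of flatness.

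4. Where such a range exists, all flocks within it will be treated as equally detectable. The index will be birds counted divided by 2wL, with L the length of line searched on both sides.

5. In all years, a flock will count in full if any of its rafts is within w. We will tabulate the proportion of included birds lying beyond w, since comparisons between winters require it to remain similar.

6. We will repeat the calculation with half the width and confirm that the trend is similar.

7. Results will be presented as relative abundance, because level totals do not reveal what proportion of the eiders present was seen.

If the totals fall with distance, we will contract the strip or fit a detection function. If only the flock count falls, the strip index will be our starting analysis.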